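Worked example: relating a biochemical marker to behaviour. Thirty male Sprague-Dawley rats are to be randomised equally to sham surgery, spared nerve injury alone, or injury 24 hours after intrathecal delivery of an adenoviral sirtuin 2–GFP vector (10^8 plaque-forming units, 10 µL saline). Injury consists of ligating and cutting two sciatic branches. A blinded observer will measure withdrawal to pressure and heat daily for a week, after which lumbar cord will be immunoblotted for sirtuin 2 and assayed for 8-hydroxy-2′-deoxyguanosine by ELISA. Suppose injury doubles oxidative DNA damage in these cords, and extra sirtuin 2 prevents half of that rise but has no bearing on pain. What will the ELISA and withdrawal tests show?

Set sham 8-hydroxy-2′-deoxyguanosine at 1. Injury doubles it to 2, and preventing half of that rise leaves 1.5, which is 25% below injury alone. Since sirtuin 2 has no bearing on pain in this example, the biochemical protection will not carry over into behaviour.

Only one group receives virus, so could the vector itself shift withdrawal? Adenovirus can cause local inflammation, which would push towards greater sensitivity. However, cutting two sciatic branches already drives pressure thresholds close to their floor, so any addition should be small, and it would not resemble pain relief.

The ELISA should therefore read **about 1 : 2 : 1.5 for sham, injury alone and injury plus vector**. Both injured groups should develop similarly low pressure thresholds within the first few days and stay hypersensitive through the week, while shams remain near baseline. Any shortening of heat latency, usually less pronounced in this model, should also be similar in both. The treated rats will have less oxidative DNA damage with no relief of hypersensitivity.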